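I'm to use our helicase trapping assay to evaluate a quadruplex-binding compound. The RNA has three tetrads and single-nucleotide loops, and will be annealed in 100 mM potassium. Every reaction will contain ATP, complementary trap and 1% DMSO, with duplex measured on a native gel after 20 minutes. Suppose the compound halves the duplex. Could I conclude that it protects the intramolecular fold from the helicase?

Solvent inhibition is the obvious objection, but DMSO is the same in every tube, so it can't explain a difference.

What bothers me more is that I'd be measuring an outcome and assuming the route. When several routes end in the same place, crediting them all to one inflates it, especially if it carries little of the traffic. Sludge tests have this trouble when they call all disappearing dissolved carbon biodegradation. Some leaves the water uneaten, probably by sticking to sludge or glass.

My second route would start from intermolecular quadruplexes, which can form alongside the intramolecular one in potassium and give an identical duplex once opened. A fold as tight as mine may resist a helicase that dismantles those assemblies. The whole signal could therefore come from them, and I'd be announcing protection of a structure that was never being unfolded. Subtracting the trap-only control wouldn't help, since the extra duplex also depends on enzyme.

So halved duplex wouldn't establish the claim. I need to watch the intramolecular band itself. I'll assign bands using folded RNA alone, a duplex marker and lithium-annealed RNA, where the slow intermolecular band should fade. Then I'll divide each by its whole-lane total, including at time zero, and calculate 1 − m(t)/m(0) from the intramolecular fraction m. I'll claim protection only if, across replicates, helicase lowers m more than trap alone does and the compound reduces that loss.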